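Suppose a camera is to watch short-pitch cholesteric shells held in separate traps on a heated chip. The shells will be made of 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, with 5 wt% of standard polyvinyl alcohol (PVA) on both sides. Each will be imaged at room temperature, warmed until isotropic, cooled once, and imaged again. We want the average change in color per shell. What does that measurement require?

The average change is the sum of each shell's final hue minus its initial hue, divided by the number of image pairs. A pair exists only if the shell survives both heating and cooling. Thus, the number of pairs equals the starting count, times the fraction surviving heating, times the fraction of those surviving cooling.

Standard 87–89% hydrolyzed PVA fails on the last factor. These shells withstand heating in it but burst within seconds of becoming cholesteric again. In 98% or 99+% hydrolyzed PVA they remain whole. Since the outcome follows hydrolysis for both short and long chains, hydrolysis is the variable to change. The resulting images will show few or no focal conic domains near clearing and an irregular colored texture afterward, so hue should be averaged over each shell.

Therefore, dissolve 98% hydrolyzed PVA (13–23 kg/mol) in hot water at 5 wt% for both phases. Make the shells while cholesteric, anneal about 12 hours at that temperature, heat slowly through the measured clearing range, and cool at 3 °C/min for the second image.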